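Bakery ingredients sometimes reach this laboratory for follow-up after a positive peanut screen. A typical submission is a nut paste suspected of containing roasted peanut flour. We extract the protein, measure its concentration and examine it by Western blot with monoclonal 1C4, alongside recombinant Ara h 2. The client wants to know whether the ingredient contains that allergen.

Reduce these extracts before loading, and never report a negative from a non-reduced 1C4 blot.

1. Add one part 4× SDS loading buffer containing 300 mM DTT to three parts extract, then hold at 95 °C for 10 minutes. Unreduced Ara h 2 from roasted peanuts can escape 1C4 altogether. Its disulfide-rich structure and a successful ELISA are no reasons to skip this step.
2. Include 2 µg of natural Ara h 2 from roasted peanuts, treated identically. The recombinant shows up even when DTT is forgotten, so it cannot expose that mistake.
3. For each new food, spike a peanut-free portion with roasted peanut and run it with and without DTT in separated lanes. The evidence for reduction is qualitative and does not establish performance in mixed foods.
4. Stain a duplicate gel and, where possible, probe another membrane with a polyclonal reagent. These checks help distinguish poor extraction from failed recognition.
5. Look for paired bands at about 16–18 kDa, where the isoforms migrate. Report detection only, since intensity against the recombinant does not give allergen content.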